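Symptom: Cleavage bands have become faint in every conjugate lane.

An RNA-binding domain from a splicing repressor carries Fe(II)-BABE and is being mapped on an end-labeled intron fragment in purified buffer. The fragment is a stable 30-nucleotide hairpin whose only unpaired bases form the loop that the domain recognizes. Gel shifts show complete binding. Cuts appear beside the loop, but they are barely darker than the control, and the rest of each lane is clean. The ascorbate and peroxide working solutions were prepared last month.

Likely cause: Too few radicals are being made, because both working solutions deteriorate during storage.

What to rule out: Poor contrast can also arise when a protein of low specificity binds all along an unstructured transcript. In that case, dilute nuclear extract may help, probably by supplying proteins that block the weak sites. This hairpin has no spare single-stranded stretches for the domain to occupy. Keep the reaction purified, since scavengers in extract could weaken the cuts further.

Remedy: Dissolve new ascorbic acid and dilute new peroxide immediately before use. Add them to the chilled complex at 5 mM and 0.025%, respectively, and allow 10 minutes on ice. Stop with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. If cutting remains faint, measure the extent of conjugation and remove any glycerol carried in with the protein.

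Confirmation: Compare normalized band intensities with those from mock-conjugated cysteine-free protein. A strong cut is at least twice as intense as the control, and it should vanish when the loop's binding site is mutated.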